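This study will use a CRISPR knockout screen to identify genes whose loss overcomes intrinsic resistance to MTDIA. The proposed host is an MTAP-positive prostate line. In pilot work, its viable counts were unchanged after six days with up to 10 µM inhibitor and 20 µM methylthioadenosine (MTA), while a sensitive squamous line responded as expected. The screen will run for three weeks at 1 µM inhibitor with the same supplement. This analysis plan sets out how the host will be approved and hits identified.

**Host status.** The pilot leaves resistance unresolved. Cells that ignore MTAP inhibition for six days can show a nanomolar IC50 by day 12, and the squamous control verifies only that the reagents work. If this host responds late, 1 µM could suppress the whole population midway through the screen, eroding library coverage and undermining the premise that it is resistant.

**Qualification.** Before transduction, we will treat the host for at least 12 days, continuing beyond the screen's three weeks to day 24 if it remains unaffected. A wide titration starting around 1 nM will be combined with 0, 10 and 20 µM MTA, each with its own control lacking inhibitor. Supplementation is necessary because cellular MTA diffuses away. Medium and additives will be renewed every 48 hours. At four-day intervals, we will count viable cells in an aliquot and reseed into larger vessels to keep controls proliferating.

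**Calculation.** On days 4, 8, 12 and any later counting days, each total will be divided by the product of the fractions retained at earlier passages. The absolute IC50 is the concentration at which the corrected treated total is half the corresponding MTA-only total. Each estimate will carry its exposure time and MTA concentration. Falling estimates will trigger an extension, and discordant ones a repeat, since intermediate readings can be unstable. Evidence for the 12-day minimum is limited to a few prostate lines, so the host's own trajectory will govern.

**Supporting measurement.** We will blot for MTAP around day 4. An increase would suggest compensation, but this mechanism is unproven and will not determine approval.

**Decision.** If the curve stays flat throughout, the screen will proceed, and hits will be genes whose guides are depleted under MTDIA plus MTA relative to MTA alone. If a late response appears, we will reclassify the line as a slow responder and qualify another host.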